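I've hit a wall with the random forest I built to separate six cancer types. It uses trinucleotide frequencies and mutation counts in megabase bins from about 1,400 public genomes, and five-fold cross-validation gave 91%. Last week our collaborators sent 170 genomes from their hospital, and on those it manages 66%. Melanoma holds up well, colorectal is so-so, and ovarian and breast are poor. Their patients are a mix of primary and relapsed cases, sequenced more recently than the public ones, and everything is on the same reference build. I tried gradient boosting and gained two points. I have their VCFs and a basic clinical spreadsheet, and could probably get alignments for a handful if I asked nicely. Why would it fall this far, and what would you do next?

My best bet is that their variant calls differ systematically from your training calls. Melanoma's UV signal survives almost anything, whereas breast and ovarian have fewer mutations and similar, flattish spectra. Changing the algorithm won't fix that. These are the causes I'd consider, likeliest first.

1. Different depth, callers or filters have shifted your features, especially if the bins are raw counts. Convert bins to fractions of each sample's total, keep PASS somatic SNVs, apply the same allele fraction cutoff (try 10%), mask poorly mappable regions and retrain. If their calls are lightly filtered, one recurring artefact could explain most of the drop, because it skews both the spectrum and the bins the same way across samples.

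2. Relapsed tumours carry extra mutations from treatment. Look for platinum signatures (SBS31 and SBS35), especially in ovarian cases, and fluorouracil or capecitabine damage (SBS17b) in colorectal and breast. Adding treated tumours to training is the best fix.

3. The 91% is optimistic. If each cancer type came from one or two projects, the forest may have learned their pipelines. Hold out whole projects, keep each patient in one fold, and do any feature selection within folds.

4. The subtype mix differs. Triple-negative breast and high-grade serous ovarian cancers often share homologous recombination deficiency, so check whether those two are being swapped. Copy number and driver features can help.

Start by splitting the confusion matrix into primary and relapsed cases. If untreated primaries score near 90%, treatment or progression is the main problem. If they also fail, compare mutation burden, spectra and allele fractions between cohorts within each cancer type. If one substitution class is inflated across unrelated types, check whether it sits in single-base repeats such as guanine runs. Remove just the suspect calls, rebuild both feature sets and rescore with the same forest to see how much they explain, keeping full filtering for real predictions. Then train on spectra alone and bins alone to see which transfers.

Read the VCF headers and ask whether they used matched normals and frozen or FFPE tissue, as either could explain a lot. Request alignments only if the mismatch remains unexplained, and re-call five or so with the public pipeline.

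Before tuning, set aside half of the 170 for a final test. If harmonising isn't enough, add the other half to training.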